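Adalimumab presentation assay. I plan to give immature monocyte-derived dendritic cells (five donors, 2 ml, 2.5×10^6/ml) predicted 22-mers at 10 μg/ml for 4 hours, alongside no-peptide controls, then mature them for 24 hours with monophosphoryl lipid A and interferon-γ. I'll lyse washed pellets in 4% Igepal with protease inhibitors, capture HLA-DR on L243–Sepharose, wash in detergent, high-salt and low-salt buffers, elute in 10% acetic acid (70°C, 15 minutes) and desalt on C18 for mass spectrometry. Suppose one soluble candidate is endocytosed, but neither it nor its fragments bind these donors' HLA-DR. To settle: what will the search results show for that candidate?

The purification selects for HLA-DR, so a peptide that never occupies its groove needs another route into the eluate. The main possibility is carryover, either in the cell pellet or stuck to the beads. The no-peptide controls would not expose this, since they lack the candidate whether it binds or not.

Each culture receives 20 μg, roughly 8 nmol, while mass spectrometry can identify femtomole amounts. Clearance must therefore reach roughly ten-millionfold, but several successive steps contribute. As a rough estimate, washed cells might retain a few picomoles, and endosomal proteases have 24 hours to degrade peptide unprotected by HLA-DR. Lysis in 4% Igepal releases the remainder into solution, where L243 has no specific affinity for it. Detergent, high-salt and low-salt washes could then plausibly remove another four or more orders of magnitude, leaving subfemtomole amounts. An aggregating peptide could resist digestion and travel with the beads, but this candidate is soluble. Hot acid can release only what survives those washes.

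The search should therefore show no confidently identified peptides from that candidate, either the intact 22-mer or a nested set of fragments, in any of the five donors. For that sequence, pulsed samples should resemble the no-peptide controls, while both still contain the usual HLA-DR ligands from cellular and medium proteins. Recovery of those ligands confirms that the isolation worked and supports reading the candidate as not detectably presented by these donors' HLA-DR.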